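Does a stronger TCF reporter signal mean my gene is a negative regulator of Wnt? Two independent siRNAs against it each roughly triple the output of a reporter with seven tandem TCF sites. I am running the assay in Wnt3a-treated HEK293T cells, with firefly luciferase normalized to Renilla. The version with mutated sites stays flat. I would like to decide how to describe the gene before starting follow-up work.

Go ahead and call it a candidate negative regulator of Wnt/β-catenin signaling. Divide firefly by Renilla for each well, express that ratio relative to the nontargeting siRNA, and summarize across independent transfections. Then confirm knockdown and rescue the effect with an siRNA-resistant construct.

There is a setting where a similar reporter can point the wrong way. In the C. elegans L4 somatic gonad, signaling works partly by exporting the TCF protein POP-1 from the nucleus. The multicopy POPTOP array can brighten when POP-1 builds up, so losing an activator can resemble losing an inhibitor. Results on that are mixed among worm labs, but it is why those hits need localization and cell fate data.

You are working in HEK293T cells. There, Wnt3a drives the reporter by stabilizing β-catenin, and activation does not hinge on the worm's asymmetric export mechanism. The ordinary reading applies, with no need for TCF imaging or a fate assay first. Your routine controls will check the direction: β-catenin siRNA should lower the signal, and a GSK3 inhibitor should raise it.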